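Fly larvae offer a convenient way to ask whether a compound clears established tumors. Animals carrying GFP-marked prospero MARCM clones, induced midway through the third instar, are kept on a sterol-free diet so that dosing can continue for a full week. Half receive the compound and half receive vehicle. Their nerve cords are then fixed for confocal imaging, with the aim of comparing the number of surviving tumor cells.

Score survival by Miranda staining, and treat GFP as supporting evidence only. After a week of extended larval life, these neuroblasts seldom divide, and many stop showing GFP although Miranda persists. A compound that merely deepened this resting state could therefore appear to kill them.

Induce sparsely, and image whole cords stained for Miranda, GFP, DNA and phospho-histone H3 at three and seven days. Working in the Miranda channel, count all members of each connected three-dimensional group of surplus neuroblasts, accepting nuclear staining. Leave out normal neuroblasts by their isolated, regular positions in age- and diet-matched controls.

Next, divide the GFP-positive members by the total to obtain the labelled fraction. Calculate it separately for each treatment and day, since the compound may change it. A lower fraction with unchanged totals points to lost label, and reduced mitosis supports quiescence. Lower totals call for direct assays of death and differentiation.

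Grouping cells this way lacks independent lineage confirmation. Check that it reproduces GFP counts in young tumors and finds nothing in uninduced larvae.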